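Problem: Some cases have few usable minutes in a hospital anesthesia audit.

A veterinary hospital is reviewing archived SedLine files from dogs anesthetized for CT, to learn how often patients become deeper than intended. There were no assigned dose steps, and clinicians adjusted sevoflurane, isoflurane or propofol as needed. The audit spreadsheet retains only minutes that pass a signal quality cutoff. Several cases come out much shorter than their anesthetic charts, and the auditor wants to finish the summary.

Possible cause: SedLine sometimes marks heavily suppressed canine EEG as artifact without any movement. The cutoff may therefore be deleting the very episodes being audited. Cases that pass also need review, because heavy suppression can occur with little artifact.

Remedy:

1. Divide each chart into phases, and note separately whether movement and suppression are likely. Expect moderate artifact when awake, almost none during continuous anesthetic EEG, and either high or low values during heavy suppression.
2. Export raw EEG, artifact percentage, suppression ratio and muscle activity on one timeline. Use a few cases per drug as a pilot to see where heavy suppression starts and whether it is flagged.
3. Summarize each patient in each phase before pooling, since deeply anesthetized dogs can differ by tens of percentage points.
4. Within patients, plot artifact against suppression and against muscle activity. Never estimate one index from another.
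5. Open the rejected minutes. High muscle activity suggests movement, and poor impedance suggests an electrode fault. A nearly flat trace with quiet muscles and acceptable impedance suggests suppression, so retain it and look up the charted dose and blood pressure.
6. Stop rejecting minutes on artifact percentage alone. This is the most important correction. Tabulate time lost by drug and phase, and present the audit both with and without exclusions.

Confirmation: Find occasions when the anesthetic was reduced and nobody touched the electrodes. See whether artifact fell as continuous EEG returned. Also calculate 100 × suppressed time / total time from the waveform and compare it with the monitor's ratio.

Limits: Average artifact at peak suppression may lie well above the awake level with sevoflurane and below it with isoflurane or propofol. This unexplained pattern rests on sparse evidence and is not an established drug effect. Verify it in your own patients, and do not assume it extends to surgery or other monitors.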